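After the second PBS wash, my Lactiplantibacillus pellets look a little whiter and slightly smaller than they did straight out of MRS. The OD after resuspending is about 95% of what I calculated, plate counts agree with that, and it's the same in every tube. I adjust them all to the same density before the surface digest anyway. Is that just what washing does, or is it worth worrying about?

That's just what washing does, and I wouldn't worry about it. MRS is brown, so the pellet looks whiter once the trapped medium is gone. It looks smaller because it packs a little differently in PBS and you lose a few cells with each supernatant. Recovering about 95% after two washes is good, and with matching plate counts and consistent tubes, there is no sign of meaningful damage.

Carry on adjusting them to the same density, reading the OD against a PBS blank, and go ahead with the digest. Keep the spin settings and the time spent in PBS the same across samples. If a pellet ever seems loose, pipette off the supernatant instead of pouring it.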